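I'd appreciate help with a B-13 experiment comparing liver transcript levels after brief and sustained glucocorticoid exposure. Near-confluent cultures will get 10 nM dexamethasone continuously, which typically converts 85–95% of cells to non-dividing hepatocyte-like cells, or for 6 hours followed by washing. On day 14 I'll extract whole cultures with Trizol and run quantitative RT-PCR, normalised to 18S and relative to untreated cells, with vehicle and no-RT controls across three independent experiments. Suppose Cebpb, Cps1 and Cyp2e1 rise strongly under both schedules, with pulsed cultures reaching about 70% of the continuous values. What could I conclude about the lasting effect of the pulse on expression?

Quantitative RT-PCR normalised to 18S measures transcript abundance in the pooled RNA of the culture. If the pulse had no lasting effect, transcripts induced during those six hours would decay or be diluted by growth, and day 14 values would lie near the vehicle controls. Strong elevation of all three genes is far from that outcome. Vehicle cultures account for ageing and confluence, while no-RT controls address genomic DNA, which matters especially for intronless Cebpb.

A few very highly expressing cells could in principle supply the signal. However, the continuous benchmark is already about 90% converted. At similar RNA content and expression per converted cell, 70% of that signal corresponds to roughly 60–65% conversion. If only 10% responded, each would need about six times the expression of a continuously treated cell, across all three genes. There is little reason to expect that from a shorter exposure, and any continued division of unconverted cells would dilute the signal. Partial conversion and lower expression per cell remain indistinguishable, but either represents a lasting effect on expression.

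Residual dexamethasone could also imitate memory, but it would need to remain near nanomolar levels to sustain so much of the response. Even 1% carryover leaves only 0.1 nM, and subsequent medium changes reduce that further. Dexamethasone binds reversibly and diffuses out of cells, so ordinary thorough washing makes this explanation unlikely.

The supported conclusion is that six hours of 10 nM dexamethasone is sufficient to leave Cebpb, Cps1 and Cyp2e1 strongly elevated nearly two weeks later, at about 70% of the levels reached with continuous treatment. This is consistent with a brief trigger starting a self-sustaining hepatocyte-like programme. The figure describes culture-level expression, so immunostaining would be needed only for an additional claim about the fraction of cells converted.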